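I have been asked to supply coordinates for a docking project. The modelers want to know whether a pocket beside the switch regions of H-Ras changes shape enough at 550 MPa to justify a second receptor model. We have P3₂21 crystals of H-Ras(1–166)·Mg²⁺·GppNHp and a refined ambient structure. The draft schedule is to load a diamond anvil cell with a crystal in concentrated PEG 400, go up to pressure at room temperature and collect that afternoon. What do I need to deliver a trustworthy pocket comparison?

The comparison needs an ordered crystal at 550 MPa, and the afternoon schedule won't give me one. This form loses diffraction when taken continuously past 300 MPa. I could end up telling the modelers that their structure is unobtainable, or substituting a low-pressure model that misses the transition.

The same form diffracts well at 500 MPa and above if it first spends a night well below that transition. I don't know why, but I can use the procedure without settling the mechanism.

I'll load in mother liquor enriched to 55–65% PEG 400, bring the cell to about 200 MPa and leave it until morning. No minimum duration has been established, so I won't trim the wait. Then I'll climb to 550 MPa, check the diffraction and collect.

After refinement, I'll superpose the two structures and inspect omit maps around the pocket. I'll recommend a second receptor only if the density supports changes larger than the coordinate uncertainty. My first job is to move the loading to the day before our beamtime.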